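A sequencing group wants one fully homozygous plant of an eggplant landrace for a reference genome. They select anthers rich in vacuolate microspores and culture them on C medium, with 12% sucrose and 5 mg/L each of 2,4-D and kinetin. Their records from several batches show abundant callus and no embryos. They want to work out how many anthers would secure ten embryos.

Correctly staged anthers are growing, yet making only callus, which points to the medium. Expected embryos equal N × y, where N counts anthers and y is normal embryos per anther. Because medium can steer development towards callus or embryos, y belongs to the genotype and medium together. With y near zero, raising N achieves little. So try raising y with auxin-free half-strength MS, 1.5% sucrose and 2 mg/L zeatin riboside, which can give embryos within a month. Evidence covers one eggplant family, so compare both media using three replicates of 15 anthers, then calculate N = 10/y.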